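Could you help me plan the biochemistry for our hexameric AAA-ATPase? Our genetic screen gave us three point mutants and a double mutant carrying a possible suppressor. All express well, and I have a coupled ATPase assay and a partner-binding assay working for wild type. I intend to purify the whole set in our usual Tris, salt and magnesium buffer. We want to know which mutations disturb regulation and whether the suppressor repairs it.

Plan for ten purifications per round. Split the cells for wild type and each variant before lysis, then use your usual buffers for one half and add 1 mM ADP to every buffer for the other, through the final column.

The nucleotide present during purification can decide whether a mutant looks defective or a suppressor looks effective. Supplying ATP shortly before measurement is no substitute for preparing both versions.

Record yields and quantify protein with a dye assay, as ADP interferes with ultraviolet readings. Match final ADP across reactions, calculating carryover as 1 mM divided by the dilution factor. Report basal activity, activity with saturating partner, and their ratio. Follow binding and dissociation with equal ATP in sample and running buffer.

Judge each variant against wild type prepared the same way, and the double mutant against its parent too, using independent preparations. Trust effects shared by both conditions most, and report any disagreement and check it against your genetics. Neither condition is known to be more physiological. Support comes from a single enzyme, so begin with a small pilot.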